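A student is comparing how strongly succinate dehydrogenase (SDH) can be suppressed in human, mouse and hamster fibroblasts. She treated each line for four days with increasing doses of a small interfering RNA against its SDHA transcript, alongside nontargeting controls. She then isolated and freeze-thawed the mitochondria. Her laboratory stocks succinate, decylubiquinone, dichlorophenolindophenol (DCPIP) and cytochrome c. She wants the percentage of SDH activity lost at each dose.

Most people would first try DCPIP reduction with added decylubiquinone, so the first question is this: when does that choice mislead?

It misleads when the aim is to measure the potency of a quinone-site inhibitor, such as a carboxamide fungicide, in native membranes. The added quinone competes with the compound and hides part of its effect. One then follows succinate:cytochrome c reductase without added quinone, at matched starting activity, and uses glycerol-3-phosphate to check for an effect on complex III.

The second question is whether that concern applies to these fibroblasts.

It does not. The RNA lowers the amount of enzyme that the cells make, and leaves nothing in the quinone site for decylubiquinone to displace. Plentiful quinone simply lets the remaining enzyme show its capacity. The usual DCPIP assay is the right choice, and it keeps the result independent of complex III.

The third question is how she should obtain her percentages.

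She should measure protein and load equal amounts from treated and control cells, after confirming that rate is proportional to loading. Adjusting samples to equal activity would erase the very difference she wants to see.

She should incubate the mitochondria for ten minutes at 37 °C in 25 mM phosphate at pH 7.5, containing 20 mM succinate, 0.3 mM cyanide, 3 µM rotenone and 80 µM DCPIP. She then starts the reaction with 50 µM decylubiquinone and records the decline at 600 nm for about three minutes. A parallel reaction with 10 mM malonate and no succinate supplies the background to subtract.

Finally, she divides each corrected rate by the protein loaded and calculates percent loss = 100 × (1 − treated activity/control activity). Each line is compared with its own nontargeting control at the same dose, and independent transfections provide the replicates.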